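## Clarifying first lowers the reading

In at least one cloudy fruit juice, fermented or not, filtering the extract through nylon before the Folin reaction gives phenolic values about a fifth to a third lower than filtering after the reaction. This happens even after sonication in 80% ethanol. Centrifuging first at 10,000 rpm reads only slightly lower than filtering first, so timing matters more than method.

The usual practice of clarifying first can also flatten a trend. In fermenting sea buckthorn juice, a rise of about a third in Folin readings shrinks to roughly a tenth. The gap changes between samples, so a fixed correction will not work.

One unproven possibility is that reactive compounds leave with the solids. Another is that nylon adsorbs dissolved phenolics.

## Which assays are affected

The ABTS and FRAP antioxidant assays also read lower when the extract is clarified first, and timing generally outweighs method. DPPH differs: filtering first lowers readings by less than a tenth, while centrifuging first at 10,000 rpm reads roughly a tenth lower again. With other juices, solvents or membranes, allow for a gap until you have checked.

## React, then filter

By default, strain the juice through 400 mesh cloth and sonicate 1 mL with 4 mL of absolute ethanol for 30 min. Run the complete reaction on the uncleared extract, filter through 0.22 μm Nylon 66 and read, at 760 nm for Folin. This gives higher values, though their accuracy is unproven, and unspun samples reportedly filter slowly.

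Filter standards and reagent blanks like the samples, since any dye retained by the membrane would inflate ABTS and DPPH results. Include a sample blank without colour reagent.

## Before switching to clarifying first

Split representative extracts, including the earliest and latest in a series. Assay them in triplicate, clarifying one portion before the reaction and filtering the other afterwards. A workable way to clarify first is to spin at 4000 rpm for 10 min and then filter through 0.22 μm Nylon 66, which reads the same as filtration alone.

If the blank-corrected values agree, use whichever order is quicker. If clarifying first reads lower, keep reacting first and filter just before reading. Where that is too slow, clarify every sample the same way and report the values and trends as those of the clarified extract.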